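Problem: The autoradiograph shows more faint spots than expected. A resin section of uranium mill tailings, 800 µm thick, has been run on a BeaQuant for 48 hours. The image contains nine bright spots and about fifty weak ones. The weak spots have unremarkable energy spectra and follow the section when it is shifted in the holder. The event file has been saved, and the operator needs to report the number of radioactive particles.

Likely cause: Above roughly 100 µm thickness, surface air pockets can create weak, nonradioactive hotspots. They travel with the section, and their spectra can pass for those of grains.

Remedy: Sort each spot's timestamps, including the bright spots, into about 25 equal bins, keeping the earliest hours. Plot the fraction in each bin. Accept profiles that are flat within counting noise. A rise over roughly 4–10 hours followed by a plateau suggests a pocket, while fading suggests dust or electronics. List those as probable artifacts, and leave sparse profiles unresolved.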